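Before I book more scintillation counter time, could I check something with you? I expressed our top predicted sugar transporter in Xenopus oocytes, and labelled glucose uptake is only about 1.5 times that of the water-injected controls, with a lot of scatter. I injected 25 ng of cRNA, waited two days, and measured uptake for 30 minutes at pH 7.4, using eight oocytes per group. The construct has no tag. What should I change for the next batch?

I'd hold the booking until you can show that the protein reaches the surface, since weak expression is my first suspect. Inject a GFP-tagged version alongside the untagged one, wait three to four days at 16 to 18 °C, and look for a fluorescent rim. Check the cRNA on a gel, and use capped, polyadenylated transcript with Xenopus globin UTRs. Your 25 ng is reasonable.

Include GLUT1 as a positive control. If that also looks weak, the problem is the oocytes or the assay. If it works and your protein is at the surface, suspect the conditions or substrate.

For conditions, compare pH 5.5 with 7.4 in sodium buffer, because a proton symporter may barely work at 7.4. Start near 100 µM glucose and 1 to 2 µCi/ml. Labelled 2-deoxyglucose often helps with facilitative transporters because it is trapped inside, whereas alpha-methylglucoside suits SGLT types. Thirty minutes is fine for screening.

To reduce scatter, use 12 to 15 healthy, defolliculated oocytes per group, wash four times in ice-cold buffer, discard any damaged ones and count individually. Repeat with a second frog, and check that excess unlabelled glucose suppresses the signal.

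If uptake stays flat despite surface expression, try fructose, galactose and myo-inositol. If the protein stays inside, try complementing the hexose-uptake-deficient yeast strain EBY.VW4000.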